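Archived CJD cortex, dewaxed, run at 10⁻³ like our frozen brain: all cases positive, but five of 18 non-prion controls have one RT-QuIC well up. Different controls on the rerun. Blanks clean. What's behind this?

Most likely 10⁻³ is too concentrated for dewaxed brain, which can provoke occasional spontaneous conversion, though not in every lab. Hits that move between controls fit this, and clean blanks don't test it.

1. Exclude carryover first, since dilution can lose weak cases. Recut controls on a decontaminated microtome, trimming each face with a new blade and sampling with another.
2. Run old and recut control extracts at 10⁻³ and 10⁻⁴ tissue (1:1,000 of a 10% homogenate), alongside cases and a blank wax block processed after a case. Scattered hits after recutting suggest matrix, while a reactive wax blank or clustering after cases suggests carryover.
3. If recut controls react only at 10⁻³, adopt 10⁻⁴ provided weak cases hold. Reset the threshold and time limit there, ideally using dozens of fixed controls.
4. If hits persist, suspect residual wax, solvent or debris. Add xylene and ethanol washes, dry fully and clarify briefly.

Meanwhile, require at least two of four wells. For singles, run four more and judge all eight together.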